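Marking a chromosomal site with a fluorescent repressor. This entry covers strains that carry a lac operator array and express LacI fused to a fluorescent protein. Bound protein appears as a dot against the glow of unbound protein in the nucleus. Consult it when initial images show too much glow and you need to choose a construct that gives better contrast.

1. Lower the glow by expressing stable LacI from a weak promoter. A degron also destroys bound molecules, which acts as an extra off-rate and can dim unsaturated dots roughly tenfold at equal background.
2. Plot dot intensity against nuclear background separately for each construct, using identical imaging settings, because equal free concentrations need not give equal occupancy.
3. Keep the lowest expression near the plateau, since further protein mainly adds glow.
4. Measure any degron's penalty directly, because the estimate rests on one degron in yeast and half-life alone may not predict it.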